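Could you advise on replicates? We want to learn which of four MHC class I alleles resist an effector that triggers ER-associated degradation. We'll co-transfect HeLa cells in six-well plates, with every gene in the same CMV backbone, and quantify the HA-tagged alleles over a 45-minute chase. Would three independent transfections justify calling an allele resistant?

Before counting transfections, consider that you're comparing variants at very high output. Oversupply tends to flatten differences, plausibly because something else becomes limiting. Cancer vaccine antigens of unequal quality can tie in a potent vector even after dilution, possibly because each cell that receives it still makes ample antigen.

Your alleles could tie as well, with sensitive ones appearing resistant. More replicates would only make that error more precise.

In HeLa, CMV-driven class I can survive largely intact although abundant effector binds it, probably because the cell's degradation capacity is exceeded. Move the alleles to a weaker promoter such as SFFV U3, as plasmid dilution alone can leave individual cells overloaded. Test 50 to 500 ng per well at constant total DNA, and keep the lowest dependable signal. Titrate the effector next, since too much can destroy normally resistant substrates. Include a known sensitive allele, and calculate your replicates from the variation under those final conditions.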